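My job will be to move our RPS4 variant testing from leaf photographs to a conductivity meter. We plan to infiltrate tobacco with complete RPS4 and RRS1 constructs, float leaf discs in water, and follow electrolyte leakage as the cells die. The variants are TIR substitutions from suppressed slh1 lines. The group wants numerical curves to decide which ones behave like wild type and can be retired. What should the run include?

The choice of constructs matters more than the precision of the meter. A38V and L101F, both from suppressed plants, still support tobacco death as full-length RPS4 with RRS1, yet they abolish death from the isolated TIR domain. Scoring only the pair can miss about a third of such TIR candidates. That is known from visible death, and I can't assume that leakage curves will reveal what those scores miss. I will start with both formats and check the meter against the leaves.

1. I will put each substitution into GFP-tagged RPS4 residues 1–250 and infiltrate it without RRS1 or effector, beside the wild-type fragment.
2. I will coexpress each complete mutant with RRS1-SLH1, and separately with RRS1-R plus AvrRps4, with matching wild-type controls.
3. I will include GFP alone for background leakage and a known neutral substitution if we have one. If the neutral change also disables the fragment, I won't classify variants from that format alone.
4. I will cut equal discs before tissue collapse, rinse them, and float them in equal volumes of water. Each mutant gets compared with wild type in the same format.
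5. I will immunoblot both formats at two days and score spare patches at three. Wild-type constructs must give both visible death and leakage above background before I trust the curves.
6. I will record a normally accumulating variant that fails only as a fragment as having lost isolated-domain autoactivity. That falls short of showing a defective whole receptor or the cause of suppression.

To settle cause, I will cross the line to rrs1-1 and to rrs1-1 rps4-21 and grow the F1 at 21°C. I need stunting and high PR1 in the first family and suppression in the second.

No variant will be retired on a full-length curve alone.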